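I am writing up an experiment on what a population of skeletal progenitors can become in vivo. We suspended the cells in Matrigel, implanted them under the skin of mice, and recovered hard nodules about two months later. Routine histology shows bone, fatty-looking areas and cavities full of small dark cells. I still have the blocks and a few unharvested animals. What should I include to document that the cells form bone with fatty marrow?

Your first job is to find out whether there is any fat. Matrigel can probably linger for two months as rounded pockets, and routine sections make empty pockets and emptied adipocytes look alike.

Stain the blocks for perilipin. At the remaining harvests, save frozen tissue for Oil Red O, since paraffin embedding strips out lipid. Process known fat the same way as a positive control. Call a hole an adipocyte when it has a perilipin rim backed by lipid staining. With working controls, two negative stains mean a non-adipocytic space, probably residual matrix. Until then, describe the holes as unidentified.

Next, test whether the dark cells are inflammation. Using native marrow as your reference, seek erythroid, granulocytic and lymphoid precursors, megakaryocytes and sinusoids. Run fresh grafts by flow for lineage-negative cells bearing Sca-1 and c-Kit. If harvests can be staggered, check that these persist while inflammation subsides. Such evidence earns the term "marrow-like."

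Finally, co-stain a donor marker with osteopontin to show who made the bone. Any confirmed fat needs its own donor check.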